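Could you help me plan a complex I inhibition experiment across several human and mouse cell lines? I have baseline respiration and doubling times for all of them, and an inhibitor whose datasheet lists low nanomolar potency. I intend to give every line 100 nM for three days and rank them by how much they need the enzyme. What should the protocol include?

The concentration that shuts down complex I depends on both the compound and the cell. Some inhibitors shift about twentyfold between models while others hardly move, and a datasheet potency can fall a hundredfold short of full blockade. At one shared dose, your ranking could simply reflect how completely each line was inhibited.

Begin with a respiration titration in every line, from nanomolar to tens of micromolar as solubility allows. After baseline readings, add your compound, oligomycin, an FCCP dose optimised for that line, and finally rotenone plus antimycin A. Subtract that last reading as background, then express the FCCP rate as a fraction of the corrected vehicle rate. Assign each line the smallest dose leaving essentially nothing. Loss of basal respiration alone is insufficient.

Next, expose isogenic complex I knockouts to those doses for 72 hours in medium containing pyruvate and uridine. They should grow as well as vehicle-treated knockouts. If they don't, switch inhibitors.

Then rank your lines, each at its own validated concentration.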